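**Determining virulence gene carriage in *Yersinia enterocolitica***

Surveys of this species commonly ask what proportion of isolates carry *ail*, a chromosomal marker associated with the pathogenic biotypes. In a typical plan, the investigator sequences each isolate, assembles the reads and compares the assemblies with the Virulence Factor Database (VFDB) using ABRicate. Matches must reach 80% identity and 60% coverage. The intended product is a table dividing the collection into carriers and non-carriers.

Such a table can be wrong for every carrier in it. The search misses *ail* across entire collections while continuing to recognise other virulence genes, which makes the omission look like biology. Practical experience also shows that it recognises *ail* in *Y. pseudotuberculosis*. Thus neither a plausible gene profile nor a control from that relative supports a negative call.

The failure is established in biotypes 2/3, 4 and 5, for one database version at these thresholds. Its cause is unsettled: the reference may differ too much from the *Y. enterocolitica* gene, or indexing, naming or output handling may be at fault. Other releases, cutoffs, tools and lineages, including 1B, should not be assumed immune. Biotype 1A usually lacks the gene, although its rare carriers could also go unseen.

The dependable procedure has two stages. First, annotate each assembly. Second, extract the gene identified as *ail* from each annotation and score carriage from that result. Bakta 1.10.1 followed by an extraction script recovers the missing carriers, whatever the reason for their omission.

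An investigator who prefers the search alone must validate it beforehand. Independently confirmed carriers from the lineages under survey, together with a non-carrier, are processed exactly as the samples will be. Detection in all carriers and none in the non-carrier qualifies the search for those lineages. A carrier showing other expected genes, such as *ystA*, without *ail* demonstrates the problem, leaves its origin open and makes annotation necessary. Any remaining outcome requires troubleshooting of the run.

Finally, the report states how each call was made, with software and database versions, thresholds and control results. Unvalidated negatives are described as "not detected by the screen; carriage undetermined."

Because the failure produces no spurious matches, strong, full-length hits can be reported directly. To report *ail* as absent, use a validated pipeline or annotate first.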